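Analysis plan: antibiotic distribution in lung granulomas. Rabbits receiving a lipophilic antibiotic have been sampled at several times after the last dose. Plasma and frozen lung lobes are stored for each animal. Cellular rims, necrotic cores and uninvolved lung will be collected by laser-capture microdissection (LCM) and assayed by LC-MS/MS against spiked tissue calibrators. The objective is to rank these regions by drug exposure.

Each LCM reading reflects the drug that survives sectioning and dissection and is then released by extraction. That fraction can differ severalfold between tissues, enough to reverse their ranking. Calibrators and internal standard added at extraction miss the earlier losses and any incomplete release.

We will therefore also assay conventional homogenates of lung and trimmed cellular lesions from the same animals and times. We will test stability in each matrix and limit time at room temperature.

Both sample types will be fitted together using dC/dt = k × (R × Cplasma − C), where C is tissue concentration, k is the equilibration rate constant and R is the tissue-to-plasma coefficient. Homogenates will be predicted as C and LCM samples as f × C, with a separate relative recovery f for each tissue. Exposure intervals will include the uncertainty in f.

Cores will borrow the cellular lesion factor, an assumption we will vary. We will identify all scaled values and plot both sample types over time, before and after scaling. Persistent disagreement would argue against a constant factor.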